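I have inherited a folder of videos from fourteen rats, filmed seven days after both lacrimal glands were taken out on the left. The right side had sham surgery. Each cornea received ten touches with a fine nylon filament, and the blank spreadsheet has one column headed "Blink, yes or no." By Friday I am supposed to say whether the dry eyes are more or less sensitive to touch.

One column will not be enough. At this stage a dry eye may stay open under the filament and then blink as it comes off. If I enter both kinds of blink as "yes," I could report heightened sensitivity in eyes that respond less to pressure.

I will mask the file names and find the contact and lift-off frames for every touch. A closure starting between them is a pressure blink, even if it pushes the tip away. A fresh closure just after lift-off is a release blink. I will try half a second for that window and settle it on blinded pilot clips, since the value is untested.

Each touch then becomes pressure only, release only, both or neither. My sensitivity score is 100 × (pressure only + both) / valid touches. Beside it go the release-only percentage and the sum of the two.

I also need untouched windows of equal length, and sham responses near half. This reversal is not well established, so I will see whether my pressure and combined scores actually disagree. If so, I will describe both without calling release blinks pain.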